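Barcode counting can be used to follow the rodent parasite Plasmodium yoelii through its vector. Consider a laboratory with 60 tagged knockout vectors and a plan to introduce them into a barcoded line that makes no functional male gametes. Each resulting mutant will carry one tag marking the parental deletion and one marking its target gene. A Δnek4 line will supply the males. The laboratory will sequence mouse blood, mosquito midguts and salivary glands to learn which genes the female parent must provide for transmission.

The first task is to test the female-only line itself. It is tempting to assume that a male-sterility mutation does nothing else, but neither its known role nor normal blood growth shows that it is neutral after fertilization. In P. berghei crosses to Δnek4, the Δmap2 barcode holds a steady 50% share in blood, yet becomes lower and highly variable in oocysts and gland sporozoites. Δhap2 is therefore the better starting point. The evidence is limited and may not transfer to P. yoelii, so check your own cross.

1. Pilot a Δhap2 background through to salivary glands before scaling up.
2. Collect blood from day 5 after transfection, once selection has removed parasites without a target barcode. Include the blood used for feeding. Sample midguts and glands, adjusting the P. berghei timings of about 12 and 21 days to your species.
3. For each replicate and stage, calculate background reads / (background reads + all target reads). With exactly one barcode of each kind per mutant, inheritance predicts 50%.
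4. Judge the mosquito samples against the scatter among blood replicates. If the share drops or turns erratic, replace the female-only line. This decision matters most, because every mutant carries that line's mutation.
5. Screen about 30 mutants per pool, in four replicates of about 50 mosquitoes. This assumes roughly 20 oocysts per mosquito. Minimize mouse passages, and distrust mutants starting below about 1%.
6. Divide each target's frequency at each mosquito stage by its frequency in the fed blood, using only target reads as the total. This prevents a falling background from inflating every target, although it cannot remove genetic interactions.
7. Confirm that known transmission mutants are depleted, run the pool in wild-type parasites to detect interactions in blood, and verify hits with clones.

An unchanged barcode does not establish dispensability, since the male's intact allele can rescue functions after fertilization. A mutant that copies its DNA without forming sporozoites will also look normal until the gland sample.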